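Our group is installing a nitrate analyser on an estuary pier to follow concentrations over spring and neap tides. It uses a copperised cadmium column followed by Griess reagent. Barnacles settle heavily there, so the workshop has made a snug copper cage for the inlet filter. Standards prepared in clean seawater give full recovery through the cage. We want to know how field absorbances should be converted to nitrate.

Start with how the colour arises. Cadmium reduces nitrate to nitrite, nitrite forms a diazonium intermediate, and that couples into dye. Blank-corrected absorbance is therefore A = kfC, where C is concentration, k is the calibration slope and f is the intermediate's survival relative to standards. The usual estimate, A/k, actually equals fC.

Cadmium systems tolerate Cu(II), so clean standards and Cu(II) spikes give f near 1. Estuarine thiols and chloride, however, appear to hold leached copper as Cu(I), which destroys the intermediate catalytically. This mechanism is inferred, but expect anything from a fifth to most of the signal to be at risk. The column offers no reassurance, since cadmium corrodes first and keeps its coating metallic.

An all-plastic inlet gives C, so dividing paired readings isolates f:

Percentage bias = 100 × (caged/plastic − 1).

Measure this on fresh pier water across the tide, with realistic standing times, and compare it with replicate scatter. Because f tends to fall as salinity rises, no constant repairs it. Deploy a polymer filter in a plastic cage, change it regularly, and then use A/k.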